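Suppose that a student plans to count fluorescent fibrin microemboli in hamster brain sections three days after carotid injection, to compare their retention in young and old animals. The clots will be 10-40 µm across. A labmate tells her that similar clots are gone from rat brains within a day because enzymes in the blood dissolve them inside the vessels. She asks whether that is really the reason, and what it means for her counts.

Dissolution inside vessels is only a possibility. Washout, degradation after crossing the wall and loss of label could also explain the rat observation, and none has been demonstrated.

Consider how a count arises. With a fixed sampling scheme, the expected number of visible clots is

C(t) = N × d × r(t) × v(t),

where N is the number injected, d is the fraction delivered to the sampled tissue, r is the fraction of those remaining, and v is the fraction of remaining clots still visible. A zero on day three cannot identify which factor collapsed.

Co-injecting a few differently coloured polystyrene beads provides a check on d. Sampling early gives r and v less time to fall, and a fibrin stain can reveal clots that have lost their label.

The rapid loss in rats is reason to check hamsters. She should examine a few co-injected animals of each age at 1 and 24 hours. If clots persist, she can extend the series. If they vanish despite good bead delivery, she should stain for fibrin and sample within the first hour.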